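Can two measurements agree because both are missing the same thing? In Ion Torrent sequencing, a pile-up of read edges and a step in coverage can both place a bacteriophage genome's end too far inward. Nobody knows why the tip is missed, but both clues come from one library and inherit its omissions.

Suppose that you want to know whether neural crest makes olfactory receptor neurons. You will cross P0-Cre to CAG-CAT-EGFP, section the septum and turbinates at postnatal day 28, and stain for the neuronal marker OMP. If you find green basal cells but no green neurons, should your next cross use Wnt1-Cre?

Notice what that follow-up leaves unchanged: the means of seeing the answer. Anything invisible the first time stays invisible. Your reporter corresponds to the library, and your drivers to its two clues, so you could confidently draw the lineage too small.

CAG-CAT-EGFP can indeed leave these neurons dark with both drivers, while P0-Cre with ROSA26-lacZ labels a subset. Not every laboratory agrees, so test it yourselves. Cross P0-Cre to ROSA26-lacZ next, and stain for β-galactosidase with tyramide amplification alongside OMP. Before believing a negative, show that the reporter recombines at your driver's stage, and that germline recombination labels nearly all these neurons at day 28. Then bring in Wnt1-Cre, using the validated reporter.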